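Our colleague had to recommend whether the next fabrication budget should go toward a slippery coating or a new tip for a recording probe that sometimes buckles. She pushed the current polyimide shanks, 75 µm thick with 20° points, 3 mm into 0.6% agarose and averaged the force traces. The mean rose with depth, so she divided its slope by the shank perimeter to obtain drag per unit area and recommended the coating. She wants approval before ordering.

Hold the order, because the calculation assumes that the whole rise is drag. A tip that opens conical cracks compresses the gel ahead and can give slopes tens of times steeper than one cutting a straight crack. Friction is also plausible, since lubrication can sometimes remove most of the peak force. The purchase depends on separating these causes, so the last two steps below matter most.

1. Estimate the crack mode from tip angle and initial contact length, which is the thickness for this pointed shank. At 20°, expect straight cracks up to about 50 µm and either mode near 75 µm. Her average may blend two behaviors.

2. Pilot the full 3 mm in the same gel, including the bluntest candidate. Choose a load cell with generous margin above the largest force.

3. Fit each trace before puncture for Ki and afterward for Ke, then calculate φ = Ke/Ki. Values below about 0.3 suggest straight cracks, while higher values could mean cones or friction. Sort the runs before averaging, and look for switches partway down.

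4. Film insertions with DiI at 2 mg/mL in ethanol, which stains cracks after a lag of seconds. Look for a single straight crack or branching cones. Track the tip too, because penetration falls well short of stage travel when cones form.

5. Record withdrawal, where substantial force suggests friction or adhesion, and compare bare with lubricated shanks. Image both, since lubricant might change the cracking.

Cones with little withdrawal force favor a thinner or sharper tip. Straight cracks with strong drag favor the coating. If both effects appear, both changes may help.

These guidelines come from short insertions, and findings vary among labs, so she should verify them at 3 mm, where friction may matter more. The modes have not been directly confirmed in living brain, and peak phantom force alone should not decide the design.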